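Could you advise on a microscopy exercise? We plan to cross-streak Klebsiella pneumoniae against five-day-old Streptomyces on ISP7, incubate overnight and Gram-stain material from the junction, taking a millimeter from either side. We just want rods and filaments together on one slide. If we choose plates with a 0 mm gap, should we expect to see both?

You're sorting plates by a single all-or-nothing reading, which misclassifies cases whenever they have the property you want but lack its customary sign. That can happen in antibiotic screens with this very pairing. For unknown reasons, Klebsiella sometimes grows against the producer and fails farther along, so calling an isolate inactive requires comparing the whole streak with a control.

That error depends on using growth at the edge to speak for the rest of the plate. Your sample comes from the edge itself, and a bare stretch two centimeters away wouldn't change what you pick up.

So yes, expect Gram-negative rods among Gram-positive filaments. Choose the plates where the two growths meet, and stain as usual.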